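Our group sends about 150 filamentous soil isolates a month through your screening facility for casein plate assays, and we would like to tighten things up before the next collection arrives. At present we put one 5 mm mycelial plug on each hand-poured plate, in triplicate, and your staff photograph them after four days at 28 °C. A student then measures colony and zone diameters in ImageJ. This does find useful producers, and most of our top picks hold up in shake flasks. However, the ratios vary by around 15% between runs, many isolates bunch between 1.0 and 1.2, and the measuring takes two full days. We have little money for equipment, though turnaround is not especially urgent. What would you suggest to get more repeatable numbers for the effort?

I would standardise the agar depth, include reference strains and automate the measuring. Depth directly affects zone size, so ask for 20 ml per plate, dispensed on a level bench, using one lot of casein and plates of similar age. Cut plugs from the growing margins of equally aged cultures. Include a weak, a medium and a strong producer in every run, so that you can normalise results and spot a bad batch.

Have the photographs taken at a fixed height and exposure against black, with a ruler in view. An ImageJ macro can then threshold colony and zone areas and convert them to diameters, leaving the student to check outlines. Test it on old photographs that you have already measured.

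The bunching is partly built into the ratio, since fast growers cover their own zones. Record rim width and colony diameter separately, and compare isolates with similar growth. Adding 0.1% Triton X-100 often restricts spreading, but pilot it on a dozen isolates in two runs, since it inhibits some fungi.

Since you can wait, also pilot holding bagged plates at 4 °C for seven days after the usual photograph. Cold halts many fungi while secreted enzyme keeps working, so hidden zones can emerge. Mark colony edges first, as some soil fungi keep spreading. It may favour cold-active enzymes, so check against your flask results before fixing one schedule.

As time allows, screen everything on single plates, then retest the best 30 in duplicate on two separate dates. That takes 270 plates plus controls instead of 450. Send a few fast growers that clear only beneath the colony to flasks too, as they are your likeliest missed producers.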